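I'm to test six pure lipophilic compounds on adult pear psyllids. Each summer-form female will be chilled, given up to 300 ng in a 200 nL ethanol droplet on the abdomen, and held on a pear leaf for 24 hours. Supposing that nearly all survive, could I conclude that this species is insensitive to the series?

I'd be inferring something about an interior from an agent left on its covering. If the covering blocks entry, nothing responds, whatever lies beneath. In rat brain, the vessels most thickly wrapped by support cells often barely stain for a vessel protein, possibly because the antibody can't get to it.

My insects are wrapped in waxy cuticle, so survival might only mean poor delivery, and I could discard six good compounds.

In Asian citrus psyllids, fully dissolved VU041 can appear inactive until a trace of surfactant is added. For pear psyllids that's only a suspicion. Before changing solvent or dose, I'll run matched doses in ethanol with and without 0.01% Tween-80, each against its own vehicle control, requiring control mortality below 10%. Killing that appears only with Tween would show that formulation was the limit.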